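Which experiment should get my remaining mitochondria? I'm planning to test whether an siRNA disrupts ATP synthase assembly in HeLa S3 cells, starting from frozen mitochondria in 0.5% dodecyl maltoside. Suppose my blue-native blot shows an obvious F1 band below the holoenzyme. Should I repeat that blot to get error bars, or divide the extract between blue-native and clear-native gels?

Divide the extract. Free F1 appears on blue-native gels in some preparations like yours, and if the method releases it, counting it as an intermediate underestimates assembly. Repeats could give you tight error bars around the wrong answer.

The probable explanation is that Coomassie G-250 separates some F1 from Fo. That isn't settled, as the two methods also differ in loading mix and cathode buffer, so reproduce the whole high-resolution clear-native method before adjusting any of it.

Most importantly, feed both gels from the same tube of extract and run them side by side. Separate preparations would mix up gel effects with differences in thawing and solubilisation. Treat your control siRNA extract the same way.

Prepare the blue-native portion as usual. Keep Coomassie out of the other portion, and add one-tenth volume of 50% glycerol and one-tenth volume of 0.1% Ponceau S. For 20 µL of extract, that means 2 µL of each. Its cathode buffer should contain mixed anionic and neutral detergents and no Coomassie.

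Use 3–12% gradient gels with a 3% stack. Choose a load between 5 and 10 µg of protein and keep it identical for both methods. Transfer both gels and probe for ATP5A, which is present in free F1 and in the holoenzyme. An Fo antibody would miss the very band you care about.

Using unsaturated exposures, divide the F1 signal by the sum of F1 and holoenzyme in each lane. If the shares are similar on both gels, the F1 probably comes from the cells themselves or from freezing and extraction, so follow those up. Free F1 is not always a gel artefact. If the share is smaller on clear-native, that points to a blue-native artefact, and you should try clear-native first for measuring your siRNA's effect.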